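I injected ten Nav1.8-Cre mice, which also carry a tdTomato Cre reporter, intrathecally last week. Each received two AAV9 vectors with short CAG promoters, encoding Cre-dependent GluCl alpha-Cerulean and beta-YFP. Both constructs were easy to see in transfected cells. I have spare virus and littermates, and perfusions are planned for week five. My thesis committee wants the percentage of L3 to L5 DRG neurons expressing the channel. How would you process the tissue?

Plan to count neurons by the tags' mRNA, using RNAscope or a similar amplified hybridisation assay. Constructs that are visible in culture can yield so little protein after intrathecal delivery that even anti-GFP leaves positives blending into negatives. Your percentage would then depend on the cutoff and would probably be low.

1. Inject Cre-negative littermates with the spare virus now, matching the dose and survival time. They will measure leak, which uninjected mice cannot do.
2. Order the kit, an eGFP probe, and positive and negative control probes before perfusing. The eGFP probe covers both tags, but ask the supplier to confirm this if yours are recoded.
3. Fix and cryosection the ganglia and spinal cord, keeping everything RNase-free.
4. Apply hydrogen peroxide and protease, then hybridise at 40°C for two hours. Take matching sections through with each control probe. The positive control tells you whether the RNA is intact.
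5. Complete amplification, develop with a tyramide dye spectrally separate from your fluorescent proteins, and costain for a neuronal marker.
6. Lock the microscope settings, outline neurons and record their probe intensities. Your cutoff is the mean plus two standard deviations of background in the negative-probe sections.
7. Score at least 300 or so neurons per animal, and calculate 100 × positives / total. Do the same for the Cre-negative group.
8. Check that positives are mostly small to medium in size or overlap with tdTomato, and probe the cord for spread.

Describe the result to your committee as the percentage containing mRNA for either subunit. It does not show that both are present or form a working channel.

The warning about antibodies rests on qualitative observation, and the size of any undercount is unknown. If you would prefer them for later cohorts, stain adjacent sections now and switch only if positives separate clearly and the counts agree.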